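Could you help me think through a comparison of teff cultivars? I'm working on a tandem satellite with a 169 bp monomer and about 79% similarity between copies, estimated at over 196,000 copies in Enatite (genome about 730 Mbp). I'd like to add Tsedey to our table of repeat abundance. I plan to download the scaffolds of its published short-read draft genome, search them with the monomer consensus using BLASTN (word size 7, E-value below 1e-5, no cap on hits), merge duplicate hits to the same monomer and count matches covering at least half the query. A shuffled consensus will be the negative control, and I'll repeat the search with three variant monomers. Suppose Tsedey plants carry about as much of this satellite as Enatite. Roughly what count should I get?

Follow one monomer from the plant to your search. In the nucleus, it sits head to tail among relatives that total about 33 Mbp (196,000 × 169 bp), or 4.5% of the genome. It survives extraction, shearing and sequencing much like any other DNA, so it reaches the raw reads at roughly its true abundance.

Then it enters the assembler. Its read is about a monomer long or less, its mate usually lies in the same array, and its k-mers occur in many other copies. With no unique anchor, it is merged with its relatives, discarded as excessively repetitive, or stranded in a tiny contig below the length cutoff. At scaffolding, its array becomes a run of Ns or a sequence end. Similarity of 79% does let some distinctive copies assemble, but that is an average, and recently duplicated copies and conserved stretches still tangle the graph. For your count to be even within twofold, about 16 Mbp of satellite would have to assemble, which is very unlikely. The survivors will mostly be array edges, short arrays and divergent copies.

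A surviving monomer could also escape BLASTN, but that loss should be small, since word size 7 readily finds matches at this length and similarity. Your variant queries will probably agree and the shuffled control will be blank, yet neither can reveal copies missing from the scaffolds.

I would therefore expect roughly hundreds to a few thousand matches, rather than 196,000, even with equal abundance in the plants. The exact number depends on the assembly and should not go in your table as copy number. Instead, mask a random sample of Tsedey's raw, unfiltered shotgun reads with a dimer of the consensus, after removing adapters and organellar reads. Multiply the masked fraction of bases by genome size and divide by 169, treating Enatite the same way. Equal abundance should give about 4.5%.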